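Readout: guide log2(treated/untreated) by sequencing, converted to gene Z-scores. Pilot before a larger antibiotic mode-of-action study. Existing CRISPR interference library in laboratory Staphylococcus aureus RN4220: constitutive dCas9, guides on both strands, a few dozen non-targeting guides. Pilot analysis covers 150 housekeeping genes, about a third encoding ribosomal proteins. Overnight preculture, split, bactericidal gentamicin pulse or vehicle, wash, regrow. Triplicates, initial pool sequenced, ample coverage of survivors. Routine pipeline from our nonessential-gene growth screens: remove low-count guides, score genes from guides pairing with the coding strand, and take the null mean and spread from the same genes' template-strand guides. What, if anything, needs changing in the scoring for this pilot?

Let's see what a real hit would look like. Knocking down a gene changes gentamicin survival, its coding-strand guides shift, and its template-strand guides stay put. The orientation is right, since pairing with the coding strand blocks transcription much more strongly. Ample survivor coverage deals with the bottleneck, and the vehicle arm accounts for much of the ordinary growth cost.

But would those template-strand guides stay put? They can still repress weakly. In nonessential genes, that rarely shows. Here a third of the targets encode ribosomal proteins, where a modest shortfall can slow translation and growth, and gentamicin killing depends on active translation. So those guides could change survival, many in the same direction, and dividing by vehicle wouldn't cancel that. Your null would absorb real biology, shifting its mean and probably widening its spread. True effects would shrink, and inert guides could look sensitizing.

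Then there's the constitutive dCas9. Strong guides against essential genes have been selected against since the library was made, including overnight. Many may fall below your count filter, leaving coding-strand guides enriched for duds or escapers. For those genes, the template-strand guides may be the best surviving knockdowns. A flat ribosomal result could therefore mean either no effect or that you used the effect as your baseline.

The non-targeting guides avoid that ambiguity. Are a few dozen enough? With about 36, the spread is uncertain by roughly 12%, which is adequate for ranking a pilot, though not for trusting extreme tail probabilities.

So I'd take the null mean and spread from the non-targeting guides, and score both orientations separately as potential knockdowns, allowing for guide number. Base the count filter on the initial pool and vehicle samples, and report genes left without usable guides as unmeasured.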